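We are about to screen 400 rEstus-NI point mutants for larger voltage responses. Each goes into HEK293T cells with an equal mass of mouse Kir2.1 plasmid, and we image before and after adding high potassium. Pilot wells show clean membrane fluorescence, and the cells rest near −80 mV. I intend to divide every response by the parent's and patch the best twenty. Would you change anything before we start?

Change the channel first. Kir2.1 acts on rEstus-NI itself, even without conducting, taking away about half its response and moving its midpoint positive. Single mutations can make that loss much larger or smaller, so you may end up selecting for Kir2.1 resistance. Dividing by the parent cannot cancel a loss that differs among variants, and patching winners will not recover good mutants you discarded.

1. Try Kir2.2, which should cost a tenth of the response or less. Its usefulness for setting voltage needs checking, so titrate its DNA against resting potential.
2. Clamp the parent and several mutants from −120 to +80 mV, with and without it. Normalize to −120 mV and fit each cell's Boltzmann midpoint.
3. Take ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone). Check that ΔF does not fall as current density grows.
4. Start screening once losses and shifts are small and the mutants keep their order.

If you must keep Kir2.1, build the library on the more resistant A79W background and run the same checks.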